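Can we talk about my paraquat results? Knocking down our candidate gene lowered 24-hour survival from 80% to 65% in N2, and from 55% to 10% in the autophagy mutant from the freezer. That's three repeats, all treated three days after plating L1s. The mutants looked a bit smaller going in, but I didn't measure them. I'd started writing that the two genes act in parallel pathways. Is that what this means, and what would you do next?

It's suggestive, but I'd hold off on "parallel pathways." Independent effects predict about 45% survival (55% × 65/80), so 10% looks like real enhancement. However, that can also come from partially disabling one pathway twice, especially if the allele isn't null.

My first concern is staging. At three days, N2 would be young adults at 20°C, while your smaller mutants may still have been larvae, perhaps delayed further by RNAi. Paraquat sensitivity changes with stage, and all three repeats would share that bias.

I'd work in this order:

- Repeat all four groups, picking mid-L4s by vulval shape and treating 24 hours later. Stagger plating as needed, and use 60 to 100 worms per group in each of three repeats.
- Include no-paraquat controls, since the combination may simply be sick, and a lower dose to keep survival off the floor. Test the genotype by RNAi interaction with logistic regression, accounting for repeat.
- Check the freezer strain's genotype and outcrossing history. Confirm with a second allele or rescue to exclude background mutations. These can be nearly silent on OP50 yet slow growth on HT115, so if the mutant lags on empty vector, time both alleles and N2 from bleached eggs on each food. A delay that a comparable second allele lacks points to the background.
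- If the effect holds, test a double mutant, using nulls if viable. Enhancement there would support parallel pathways.

For now, you can write that "knockdown reduced paraquat survival more strongly in the autophagy mutant," noting that animals were matched by time after plating.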